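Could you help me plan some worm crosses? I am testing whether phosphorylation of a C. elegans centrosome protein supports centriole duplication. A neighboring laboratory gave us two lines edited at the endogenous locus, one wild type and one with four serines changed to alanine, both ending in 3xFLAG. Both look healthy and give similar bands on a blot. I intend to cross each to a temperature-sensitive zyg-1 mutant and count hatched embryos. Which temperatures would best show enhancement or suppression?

Your alanine mutant also carries FLAG, and that needs attention before the temperatures. A tag tolerated by the normal protein may alter the mutant enough to reverse a genetic interaction. Neither your healthy control nor the similar bands can exclude an effect requiring both changes.

First, edit just the four substitutions into your untagged wild type, leaving no marker. Recover independent lines and sequence the entire gene, confirming every site and the natural stop codon.

Next, cross those lines to zyg-1 at a permissive temperature. Genotype the descendants to recover double homozygotes and both single mutants.

Then find the range over which hatching falls in zyg-1 alone. Compare all genotypes where most of its embryos hatch, to reveal enhancement, and where few hatch, to reveal suppression.

The precedent for reversal is one yeast allele, net1-6cdk, and is partly unpublished, so your tag may be harmless. You can check by testing both FLAG lines alongside their untagged counterparts. Keep using FLAG for blots, but draw the genetic conclusion from the untagged worms.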